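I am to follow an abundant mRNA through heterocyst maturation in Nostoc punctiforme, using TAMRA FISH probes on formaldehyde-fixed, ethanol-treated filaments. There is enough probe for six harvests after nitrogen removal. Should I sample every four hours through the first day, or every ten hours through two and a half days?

My target gets wrapped up as I watch, and a covered target can read as missing. Hepatitis E virus does this: a membrane keeps antibodies off its capsid, so positive sera can look negative in neutralization tests. Here the heterocyst envelope could exclude probes, and the short series might end on a false shutdown.

Would waiting help? It does in Anabaena, where signal lasts until about 20 hours, vanishes at 24 and returns in mature cells at 48, probably as envelopes grow leaky. For Nostoc, that is only a suspicion.

I will take the longer series and finish it regardless of blanks, with a ribosomal RNA probe alongside to map access. Late positives need not be new proheterocysts, so I will stage each by pigment fluorescence and envelope thickness in brightfield.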